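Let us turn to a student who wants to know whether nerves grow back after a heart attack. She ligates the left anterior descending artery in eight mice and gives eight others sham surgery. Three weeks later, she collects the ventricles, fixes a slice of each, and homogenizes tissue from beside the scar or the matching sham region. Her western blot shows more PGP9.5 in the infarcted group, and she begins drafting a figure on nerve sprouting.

Ask yourselves which cells made that protein. PGP9.5, also called UCHL1, is known as a neuronal marker, yet around three quarters of it in normal mouse myocardium comes from muscle. Nerves are bright, but there is vastly more muscle. Infarction then drives myocyte expression higher, especially beside the scar. Her band could darken while nerves die, and it would not measure innervation even among her shams.

Her answer lies in those fixed slices. She should stain PGP9.5 together with troponin T and tyrosine hydroxylase, matching region, depth and orientation. Now comes the crucial part: she sets thresholds against the myocytes in both groups and accepts only fiber-shaped profiles outside them. Density is fiber area over myocardial area, averaged per mouse and divided by the sham mean. She checks that tyrosine hydroxylase supports the pattern, and she measures myocyte size, because hypertrophy dilutes fibers.

Hold that three quarters loosely, as the evidence is narrow. To establish the share in your own model, you would need denervated or cell-specific knockout hearts.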